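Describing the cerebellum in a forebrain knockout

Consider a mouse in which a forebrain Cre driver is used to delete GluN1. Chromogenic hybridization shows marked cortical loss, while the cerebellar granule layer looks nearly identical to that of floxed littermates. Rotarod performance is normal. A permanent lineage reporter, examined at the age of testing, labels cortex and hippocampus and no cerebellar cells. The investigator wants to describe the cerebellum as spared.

That description is reasonable. Near-normal staining becomes misleading where Cre has been active, because neurons that have lost GluN1 can be scattered unseen among those that retain it. Such regions call for scoring NMDA currents cell by cell. Here, however, the lineage reporter records past as well as present Cre activity, and it leaves the cerebellum unlabeled. There is thus no reason to suspect hidden deletion there. Compare matched sections as usual, state that cerebellar GluN1 mRNA signal was similar to control, and report rotarod performance separately. Recordings are unnecessary for this claim.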